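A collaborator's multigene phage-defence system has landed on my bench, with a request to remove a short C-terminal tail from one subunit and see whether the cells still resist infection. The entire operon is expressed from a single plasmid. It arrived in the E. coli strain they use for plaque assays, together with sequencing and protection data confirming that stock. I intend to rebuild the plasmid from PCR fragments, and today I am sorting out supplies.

I need competent cells of their strain, because I know it maintains the working system. Our everyday cloning cells might select for inactivated operons, making a dispensable tail look essential. Moving the plasmid afterwards would not repair it.

So the assembly goes directly into their strain, whatever the loss in efficiency, and I will sequence several complete plasmids. How widespread this intolerance is remains unclear, so I will rebuild the unmodified operon too. Should both keep acquiring different disabling mutations, my first move will be to change the host.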